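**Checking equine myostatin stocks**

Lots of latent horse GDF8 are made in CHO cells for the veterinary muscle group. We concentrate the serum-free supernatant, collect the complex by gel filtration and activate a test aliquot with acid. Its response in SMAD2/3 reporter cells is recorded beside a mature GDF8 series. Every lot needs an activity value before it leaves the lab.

Assign only the activity that GASP1 blocks. Acid may also activate host proteins, which would pass untreated and dose-response checks while inflating a direct reading. The limited evidence concerns HEK293T medium, so measure CHO background for each lot.

1. Process empty-vector supernatant with matching volume, fractions and concentration, so that it carries comparable host proteins.
2. Give lot, mock and buffer one hour at pH 2.5, then neutralize. Buffer exposes treatment artifacts, and untreated aliquots establish baseline.
3. Test non-saturating dilutions with and without 100 nM GASP1, which spares TGFβ and activins. Verify complete blockade using comparably dosed standard.
4. Interpolate before subtracting, because the response is nonlinear. Record (equivalents without GASP1 − equivalents with it) × dilution factor as GASP1-sensitive GDF8 equivalents.
5. Check dilution agreement and spike recovery in activated mock, since the formula presumes additivity.
6. Confirm that residual signal resembles activated mock. Repurify lots that are mostly background, because their estimates are unreliable.
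7. Apply latent material to reporters transfected with the protease TLL2 the day before, including mock, GASP1 and no-TLL2 controls. This confirms activity without acid, although the amount may differ.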